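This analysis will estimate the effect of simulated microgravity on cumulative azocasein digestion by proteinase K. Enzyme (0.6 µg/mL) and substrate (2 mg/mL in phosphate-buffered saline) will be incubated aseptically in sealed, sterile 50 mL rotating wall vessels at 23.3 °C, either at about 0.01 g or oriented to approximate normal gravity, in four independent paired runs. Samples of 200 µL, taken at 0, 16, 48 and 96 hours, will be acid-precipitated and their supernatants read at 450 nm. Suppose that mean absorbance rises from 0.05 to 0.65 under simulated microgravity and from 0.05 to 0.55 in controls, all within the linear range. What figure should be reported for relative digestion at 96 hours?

Proteinase K releases dyed peptides that remain soluble in acid, so the rise in supernatant absorbance measures cumulative digestion. Microbial growth over four days could add signal, but it would require contamination of sealed, sterile vessels handled aseptically, and any cells would be removed with the precipitate before reading. It is therefore an unlikely explanation for the difference. After subtraction of the starting values, the increases are 0.60 under simulated microgravity and 0.50 in controls. Relative digestion at 96 hours will be reported as 0.60/0.50 = 1.20, or 20% more digestion under simulated microgravity, with a confidence interval calculated from the log ratios of the four paired runs.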